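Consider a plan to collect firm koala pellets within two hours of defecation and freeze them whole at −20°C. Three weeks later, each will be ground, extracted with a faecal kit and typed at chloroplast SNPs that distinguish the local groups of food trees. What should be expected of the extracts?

Freezing intact pellets for SNP work recalls a known failure. When the koala's own genotype is sought, freezing and later shaving loses most loci, and shaking fresh pellets in lysis buffer before freezing the wash does far better. The probable reason is that host cells form a sparse outer coating, which washing separates from the plant matter below.

That difficulty requires a target confined to the surface. Chloroplast markers belong to the leaf fragments, which run all through the pellet, so the bulk is itself the sample. Expect extracts containing DNA from the leaves eaten, along with microbial DNA. Freeze the pellets whole, grind them and extract as planned.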